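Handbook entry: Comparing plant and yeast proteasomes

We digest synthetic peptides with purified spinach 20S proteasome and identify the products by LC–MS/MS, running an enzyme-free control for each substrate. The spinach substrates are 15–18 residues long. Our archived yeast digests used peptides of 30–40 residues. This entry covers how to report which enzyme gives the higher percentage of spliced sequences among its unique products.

The spinach substrates are shorter, which alone tends to raise the spliced share despite offering fewer fragment pairings.

1. Search undigested stocks for faulty precursors and exclude products sharing their junctions. Digested impurities mimic splicing and escape enzyme-free controls.
2. Separate products retaining a substrate end from internal products. Expect roughly half and 13% spliced, respectively, but check this for each enzyme.
3. Compare enzymes within each class, preferably on shared substrates, because short substrates yield proportionally more end-retaining products.
4. Confirm key products with independently synthesized substrate, since impurities can differ between batches.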